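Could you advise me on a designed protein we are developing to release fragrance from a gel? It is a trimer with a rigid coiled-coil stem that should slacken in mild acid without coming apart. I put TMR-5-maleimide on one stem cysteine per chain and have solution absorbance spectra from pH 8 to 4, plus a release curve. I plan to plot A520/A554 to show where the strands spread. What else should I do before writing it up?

A quick reading of that plot could say your stem tightens just where it spreads. The 520 nm absorbance comes from dyes lying face to face, and yours have so little linker that a rigid stem may prevent that pose. Slackening can then increase stacking despite the greater spacing. There is little evidence on how widely this happens, and the mechanism is unconfirmed. If your strands move beyond the dyes' reach, stacking could fall. Check known tight and slack samples, and keep the ratio as a signature of state.

Base the claim about spreading on homo-FRET instead. Energy passing between nearby TMR molecules lowers their anisotropy, with an R0 of around 44 Å.

Start by making a reference at 0.05–0.1 dye per chain and a test sample at 0.4–0.6. For a trimer, aim near 0.6. From C(3,k)p^k(1−p)^(3−k), with k dyes and labeling fraction p, about two thirds of your labeled trimers will then have multiple dyes.

Take both through the pH series in solution, collecting your absorbance ratio, mean emission wavelength and polarized intensities. Work out r = (IVV − G·IVH)/(IVV + 2G·IVH), taking G as IHV/IHH. Your key evidence would be the test sample rising toward a reference that stays level. A moving reference warns that acid is changing the dye's own behavior.

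Next, book time on a lifetime instrument. You need the same mean lifetime at both loadings and every pH, because transfer into dark dimers or other quenching could produce that rise too. Record anisotropy decays in the same session and fit two exponentials, with a common slow tumbling time for the two loadings at each pH. Expect any transfer faster than the instrument's response to reduce the initial anisotropy.

Last, fit the three readouts to individual sigmoids and compare their midpoints with fragrance release. Lead with the anisotropy midpoint. Actual strand distances would require modeling both dimers and uneven labeling.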